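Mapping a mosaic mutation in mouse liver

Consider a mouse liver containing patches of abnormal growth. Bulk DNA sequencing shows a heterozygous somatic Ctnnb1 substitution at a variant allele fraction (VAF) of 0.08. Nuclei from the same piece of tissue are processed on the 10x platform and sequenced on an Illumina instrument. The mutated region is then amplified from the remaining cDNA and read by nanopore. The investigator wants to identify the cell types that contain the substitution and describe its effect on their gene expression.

Most people would first match the long reads to known cell barcodes and take a consensus. This can label far too many nuclei as mutant, even when base quality is considered. PCR chimeras and barcode or UMI errors are a plausible, though untested, explanation. The essential safeguard is to seek separate evidence for each molecule in the short reads.

Begin by listing the barcode and UMI pairs that the Illumina alignments assign to Ctnnb1 in retained nuclei. From long reads spanning the variant, form a permissive set requiring only a barcode match and a strict set requiring a listed pair. The strict set will lose some real molecules. In each set, build quality-weighted UMI consensuses and combine them per nucleus, preferably with a Bayesian genotyper. Most nuclei may remain uncalled, and a barely expressed gene requires DNA genotyping instead.

Next, check plausibility. A carrier with n sampled molecules appears reference-only with probability 0.5^n if its alleles are equally expressed. The expected fraction called mutant is therefore about 2 × VAF × mean(1 − 0.5^n), averaged over genotyped nuclei, or 8% to 16% here. Sampling and capture can shift this, but a severalfold excess calls for higher read and UMI support thresholds and another check. So do calls in lineages independently shown to lack the variant, a control unavailable if the mutation preceded germ layer separation. Where absence is merely assumed, as with the disputed case of microglia in cortical dysplasia, test DNA before discarding strict mutant calls.

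**Establish carrier cell types from strict calls alone**, leaving sparsely genotyped types unresolved. Only within those carriers should the larger permissive set be used to compare mutant and reference-only expression. Verify that strict calls give the same effect directions.

The evidence for this approach is limited, and strict calls may look cleaner partly because there are fewer. Confirm important findings by joint DNA and RNA profiling where possible.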